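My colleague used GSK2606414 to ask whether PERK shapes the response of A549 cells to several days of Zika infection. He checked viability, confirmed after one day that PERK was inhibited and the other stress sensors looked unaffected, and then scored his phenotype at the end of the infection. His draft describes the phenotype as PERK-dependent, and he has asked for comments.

Late measurements come from cells whose signalling has moved on since day one. ATF4 and spliced XBP1 have faded and cannot report selectivity, yet the sensors remain phosphorylated. By 48 to 72 hours, this drug can also partly suppress IRE1α phosphorylation, despite sparing it at 24. The evidence is modest, so he should check directly by blotting PERK, phospho-IRE1α and total IRE1α at every time and comparing phospho/total ratios against vehicle. If IRE1α drops, titration may well fail to restore selectivity. The draft should then name both sensors until PERK depletion tests the claim.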